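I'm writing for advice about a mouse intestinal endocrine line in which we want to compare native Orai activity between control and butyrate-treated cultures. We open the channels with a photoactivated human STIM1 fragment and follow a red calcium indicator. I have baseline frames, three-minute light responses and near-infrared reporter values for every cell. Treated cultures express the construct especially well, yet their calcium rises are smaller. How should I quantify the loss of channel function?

A quick comparison of means could blame the channels for an effect of actuator dose. A STIM1 fragment working through native Orai can give weaker responses when it is more abundant, and your treated cells contain more. That pattern rests on one β-cell line, so find out whether yours shares it.

First, calculate (F − F0)/F0 at about 100 seconds for all expressing cells, with F0 from the unlit baseline. Leave faint cells and nonresponders in. Plot the values against reporter level separately for each condition, and apply a two-sided correlation test. Repeat with resting fluorescence, since a higher starting value alone lowers this measure.

Next, compare conditions where their brightness overlaps. If both follow one descending curve, expression could explain the apparent loss. A gap at matched brightness and similar baselines supports a treatment effect.

Finally, repeat with the DNA titrated to give similarly low expression in both groups. Co-expressing human Orai1 can largely remove the dependence on dose, but here it would obscure the native channels you want to measure.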